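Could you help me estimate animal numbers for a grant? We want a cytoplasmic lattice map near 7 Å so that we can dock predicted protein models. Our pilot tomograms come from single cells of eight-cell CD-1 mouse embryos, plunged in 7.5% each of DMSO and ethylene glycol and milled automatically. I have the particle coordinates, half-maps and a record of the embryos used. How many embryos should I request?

Lower the cryoprotectant and repeat the pilot before you calculate anything. Your concentration suits whole embryos. In single cells it sacrifices contrast needlessly, so extrapolating from those particles could inflate your animal request even if the ice is flawless.

Blastomeres at this stage vitrify dependably with about a third as much, 2.33% of each agent. Equilibrate them in KSOM at 1.75% of each and then at 2.33%, for 3 minutes apiece, and plunge them well spaced. Stopping at 1.75% will not vitrify them fully. Bracket the final dose on your own freezer and take the lowest reliable one.

Next, refine subsets of the new particles and fit 1/d² = a + (2/B) ln N, where d is resolution, N is particle count, a is the intercept and B is the B-factor. For 7 Å, you need N = exp[(B/2)(1/49 − a)]. Divide that by your usable particles per embryo.

Do not promise a particular saving, because the effect of dose alone is uncertain. Fitting both pilots will show what it does for you.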